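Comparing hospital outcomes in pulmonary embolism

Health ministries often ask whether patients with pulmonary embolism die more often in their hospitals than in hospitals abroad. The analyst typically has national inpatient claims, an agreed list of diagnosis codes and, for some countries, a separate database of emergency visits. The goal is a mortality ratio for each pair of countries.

A shared code list selects comparable patients only if they enter the databases in the same way. One country may bill a death shortly after arrival as an inpatient stay, and another as an outpatient visit. The first is then penalized for recording more completely. Small omissions matter because every omitted patient died: where mortality is around 5%, losing one case in two hundred removes about a tenth of the deaths.

Begin by establishing how each country records deaths before admission. Tabulate deaths by length of stay, treating a low day-zero share as a warning. If all countries record early deaths alike, no alignment is needed. Shortening follow-up is likely to worsen any bias.

Next, calculate conventional mortality, D/N, from N inpatient cases and their D in-hospital deaths within 30 days.

Then align the populations. Where emergency data are available, count deaths without admission with embolism as the first-listed diagnosis, E, and use (D + E)/(N + E) for each country that omits them. Do not add onward transfers, who should be inpatients elsewhere, or people released alive.

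If those data are unavailable, use (D − D0)/(N − N0) in every country, where N0 counts all same-day stays and D0 their deaths. Use identical admission and discharge dates, because recorded durations may be rounded up. This option understates mortality, discards deaths that may reflect early treatment, and misses overnight stays under 24 hours.

Standardize each version by age and sex, and publish conventional and aligned ratios together. Retain transfers throughout, examining their exclusion separately. Repeat within a consistently coded severity group to explore case mix.

The evidence is limited to myocardial infarction in one pair of countries. For embolism, check that both corrections agree and that adding emergency deaths brings day-zero shares closer. A residual gap may reflect severity, coding, length of stay or prehospital deaths as well as care.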